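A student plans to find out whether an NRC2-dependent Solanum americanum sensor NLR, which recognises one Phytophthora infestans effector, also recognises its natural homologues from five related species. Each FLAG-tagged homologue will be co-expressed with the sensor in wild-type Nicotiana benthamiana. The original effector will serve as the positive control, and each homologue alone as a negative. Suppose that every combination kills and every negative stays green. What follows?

Begin by asking who supplies each step of the response. The experimenter brings the receptor, but a different species furnishes everything after it. In a pathway spliced together like this, the junction itself can generate the signal, regardless of what is offered upstream.

The junction here lies between the sensor and the host's NRC helpers. It exists in every dead spot and in none of the green ones. The supposed result therefore fits recognition of all five homologues, but fits recognition of none equally well, and the student risks overstating the sensor's range.

Transferred sensors can activate N. benthamiana's NRCs in the absence of any effector, and reducing promoter strength may leave this unchanged. The student should express the sensor alone in wild type and in nrc2/3/4 plants. If neither dies, the original reading stands. If only wild type dies, the comparison belongs in the knockout, with sensor, homologue and a donor helper delivered together. S. americanum NRC2 is the first to try, and is acceptable if it stays quiet alone and with the sensor, but gives death when the original effector is added.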